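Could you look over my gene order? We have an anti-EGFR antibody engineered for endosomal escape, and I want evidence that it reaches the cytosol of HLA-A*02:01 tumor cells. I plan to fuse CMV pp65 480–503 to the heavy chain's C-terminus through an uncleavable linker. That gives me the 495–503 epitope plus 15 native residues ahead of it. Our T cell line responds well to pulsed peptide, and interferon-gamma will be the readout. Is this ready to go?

Change the insert to pp65 480–516. Stopping at 503 leaves the epitope's C-terminal anchor free to load surface HLA, even with an uncleavable linker, so your T cells could respond without any delivery. The 13 extra native residues block that shortcut and require processing inside the cell. Don't economize on them: tails under seven residues seem to be removed poorly, and 13–16 is best. Because that range comes from a single antibody platform, confirm that your fusion, at 0.2–1 µM, sensitizes cells after 18 hours at 37 °C but not after 3 hours at 4 °C.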